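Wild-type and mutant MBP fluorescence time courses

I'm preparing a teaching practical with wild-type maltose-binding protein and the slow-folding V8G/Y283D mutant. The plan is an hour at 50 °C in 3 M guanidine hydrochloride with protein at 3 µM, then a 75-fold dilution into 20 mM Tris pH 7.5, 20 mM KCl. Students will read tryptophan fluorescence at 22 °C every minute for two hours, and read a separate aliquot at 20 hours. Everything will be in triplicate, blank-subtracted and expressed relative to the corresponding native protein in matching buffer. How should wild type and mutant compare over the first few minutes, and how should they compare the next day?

The dilution gives 40 nM protein in 40 mM guanidine hydrochloride, conditions in which both proteins strongly favour the native state. MBP's tryptophan fluorescence rises as it folds, so the recovery of signal tracks refolding.

Could aggregation on dilution make the mutant merely look slow? That would require a substantial share of the chains to associate and stay associated for many minutes. MBP is a very soluble protein, and 40 nM is only about 1.6 µg/mL, well below the concentrations at which aggregation usually competes with its refolding. The cool, low-salt buffer also helps, since the negatively charged chains repel one another. Aggregation is therefore unlikely to shape these curves. The substitutions slow the formation of native contacts within each molecule, which changes how long folding takes without preventing it.

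Over the first few minutes, wild type should recover most or all of its native signal, with a half-time of very roughly half a minute, so students will catch only the end of its rise. The mutant should recover little beyond any immediate jump on dilution, then climb with a half-time of roughly 20–40 minutes, getting most of the way by two hours. At 20 hours, dozens of mutant half-times will have passed, and the two proteins should look alike, each close to 100% of its own native reference.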